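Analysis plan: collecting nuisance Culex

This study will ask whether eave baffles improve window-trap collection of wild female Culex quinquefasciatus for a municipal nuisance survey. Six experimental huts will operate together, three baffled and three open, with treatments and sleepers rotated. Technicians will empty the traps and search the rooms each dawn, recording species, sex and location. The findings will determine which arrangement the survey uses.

The primary outcome will be females trapped per hut-night. The proportion trapped will be descriptive only, because it can increase through a fall in the room count alone. In anophelines, baffles can add some 20 percentage points to that proportion without detectably enlarging the catch. This is known for double 3D-Screen traps at one Tanzanian site, and findings vary among laboratories. Culicine catches may sometimes rise with baffles, so we will check whether the pattern occurs here.

1. We will tabulate the trap count T, room count R, total and T/(T+R) for every hut-night. Cx. quinquefasciatus will be kept apart from other culicines and from anophelines, since pooling could conceal opposite responses.
2. We will fit separate count models, such as negative binomial regressions, to T, R and the total. Each will include treatment, hut, sleeper and date. Exponentiating the treatment coefficient and its 95% confidence limits will give the baffled-to-open ratio and its interval.
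3. We will compare the trap and room ratios to identify which count moves the proportion. A trap ratio near one with a much lower room ratio will point to a smaller denominator. We will not infer a mechanism, as entry and exit will not be measured.
4. Any catch expressed as a percentage of control-hut counts will appear with those counts, since altering the controls can shift that baseline.
5. We will report increased capture if the trap ratio's interval is entirely above one, and decreased capture if it is entirely below. Otherwise we will report no demonstrated gain, adding that the comparison is unresolved if the interval includes a gain worth the installation cost.

The survey will use baffles only if increased capture is demonstrated for the target species.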